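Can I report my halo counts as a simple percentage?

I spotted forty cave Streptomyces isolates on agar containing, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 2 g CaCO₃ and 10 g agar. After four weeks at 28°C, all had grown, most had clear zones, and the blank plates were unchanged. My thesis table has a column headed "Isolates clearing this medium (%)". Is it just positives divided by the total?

Yes. Divide the number with halos by forty and multiply by 100, giving the raw counts alongside.

The thing I look for with cave Streptomyces is whether every plate contained glucose. On minimal agar it can suppress clearing, which leaves capable strains looking negative and calls for a repeat without sugar. Your recipe has no added sugar, so that concern doesn't apply. All your isolates grew and your blanks stayed cloudy, so there are also no growth failures or spontaneous clearing to account for.

Put the recipe, including the nitrogen source, in the methods or a footnote, together with the incubation time and temperature. Describe the isolates without halos as showing no detectable dissolution on this medium. Your column heading already limits the claim correctly, since it says nothing about other media or about activity inside the cave. You can fill in the table with the data you have.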